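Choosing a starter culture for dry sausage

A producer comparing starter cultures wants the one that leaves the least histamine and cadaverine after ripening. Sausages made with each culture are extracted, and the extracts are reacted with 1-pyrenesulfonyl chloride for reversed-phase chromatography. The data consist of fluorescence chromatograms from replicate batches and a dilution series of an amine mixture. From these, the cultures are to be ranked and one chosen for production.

The customary calculation matches each amine to a single peak and ranks the resulting concentrations, but here it can favour the wrong culture. Unlike linear polyamines, which give one peak each, histamine carrying both pyrene labels can emerge at three well separated times. The two early peaks are easily discarded, while the late one can merge into the back of cadaverine. A culture that produces histamine may then appear to produce cadaverine instead. A sound ranking is built in four stages.

First, fix the reaction and detection conditions. Use a few hundredfold excess of reagent at about pH 9.6, avoiding pH 10 or above, where signal drops. After 15 minutes at 60 °C, quench with proline. Excite at 350 nm and collect excimer emission near 486 nm. All three histamine products can be seen this way, whereas ultraviolet absorbance may miss one.

Second, and most importantly, locate all of the histamine. A mixture cannot reveal which amine made which peak, so run the amines individually beside a reagent blank and inspect the gradient from end to end. Keep peaks that increase with concentration and emit as excimers. Mass spectrometry, if available, distinguishes fully labelled isomers, near m/z 640 when protonated, from products that lack a label and are 264 lighter. Support for the three-peak pattern is slender, so let these runs decide the count and retention times.

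Third, tune the gradient to give a resolution of 1.5 or better between cadaverine and the adjoining histamine peak. For standards and sausages alike, define histamine's area as the total of its confirmed peaks.

Fourth, account for the meat, which may lower responses severalfold and unequally among amines, even with 1,7-diaminoheptane as internal standard. If spiked sausage and pure standards give different slopes, make standard additions before extraction and calculate concentration as intercept divided by slope. Verify recovery using independent spikes, as histamine may remain roughly a third low.

The cultures can then be ranked, with differences judged against the variation between batches.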